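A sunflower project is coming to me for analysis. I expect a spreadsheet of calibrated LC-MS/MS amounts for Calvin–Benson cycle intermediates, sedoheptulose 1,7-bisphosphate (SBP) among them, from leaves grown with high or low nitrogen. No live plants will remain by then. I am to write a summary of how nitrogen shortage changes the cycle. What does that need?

Measured SBP can include a large share that never labels during an hour in ¹³CO₂, so a well-calibrated total can exceed the working pool. That is known from cassava and maize leaves, and I should treat it as a possibility in sunflower.

I will compare the nitrogen treatments once with SBP and once without, and build my summary on what agrees. Any claim resting on SBP or its ratios would need labelling in our own leaves at both nitrogen levels. With no plants left, I will flag such claims as unvalidated.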